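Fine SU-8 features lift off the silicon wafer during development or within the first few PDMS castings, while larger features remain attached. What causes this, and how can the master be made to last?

The likeliest cause is poor adhesion or underexposure at the base, which developer and peeling then exploit in the smallest features.

1. Clean the wafer with oxygen plasma, dehydrate at 200 °C for 15 minutes and coat promptly.
2. Add a 2 to 5 µm SU-8 base layer, flood exposed and baked, before patterning. This is usually the most effective fix.
3. Try 1, 1.25 and 1.5 times your dose. Undercut walls indicate underexposure.
4. Ramp the post-exposure bake to 95 °C and cool slowly to limit stress. Develop gently, just until clear.
5. Hard bake at 150 °C for 15 to 30 minutes, apply fluorosilane vapor, and peel PDMS slowly along the features.

For heavy use, make epoxy or polyurethane replicas from a good casting. If tall, narrow features still fail, use etched silicon.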